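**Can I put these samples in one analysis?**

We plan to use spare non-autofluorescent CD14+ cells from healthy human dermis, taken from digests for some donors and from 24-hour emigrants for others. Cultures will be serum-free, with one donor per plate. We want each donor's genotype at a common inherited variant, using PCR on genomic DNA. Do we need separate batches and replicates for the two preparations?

**Best answer**

Stray DNA from human serum might worry people, but you use none.

Your preparations may well capture different cells, and sampling different portions distorts any quantity that varies between them. Protein recovery from a dried plasma strip, for instance, depends on where you cut, although nobody knows why.

In dermis, CD14+CD1c+ dendritic cells can migrate while CD14+CD1c− macrophages remain. An expression comparison would therefore need double positives sorted from both sources, plus a check of the residual tissue, since labs disagree about the split.

But both subsets carry the same inherited alleles, so no change in their proportions can alter your call. Keep the CD14 sort, run all donors together with your normal duplicates and genotyping controls, and analyse them as one set.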